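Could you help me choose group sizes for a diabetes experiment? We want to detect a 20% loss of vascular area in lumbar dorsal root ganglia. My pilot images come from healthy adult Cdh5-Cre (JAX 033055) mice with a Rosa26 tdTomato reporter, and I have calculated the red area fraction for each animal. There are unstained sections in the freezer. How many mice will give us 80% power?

Remeasure the pilot before calculating, because much of its red area is probably neuronal. Your strain recombines in almost the entire neuronal population of these ganglia, most likely through passing Cdh5 promoter activity before birth. Bright cell bodies would dilute a real vessel loss, and neuronal shrinkage could imitate one. Adding mice fixes neither problem.

1. Stain spare sections from several animals for NeuN and CD31. Count the proportion of neurons that are red, checking that vessels are positive and setting background with reporter-negative littermates. This matters because the pattern is inferred for tdTomato from another Rosa26 allele.
2. Recalculate each animal's vascular fraction as the area of CD31-positive tubes divided by tissue area.
3. Take the between-mouse standard deviation, s, of those values, and set d to 0.20 times their mean. For a two-sided 5% test at 80% power, you need roughly 16 × s²/d² mice per group. Allow extra for a small pilot and for losses.
4. Keep CD31 as the endpoint. If you also need a genetic label that spares these neurons, use Tie2-Cre (JAX 008863), remembering that it marks blood lineages too.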